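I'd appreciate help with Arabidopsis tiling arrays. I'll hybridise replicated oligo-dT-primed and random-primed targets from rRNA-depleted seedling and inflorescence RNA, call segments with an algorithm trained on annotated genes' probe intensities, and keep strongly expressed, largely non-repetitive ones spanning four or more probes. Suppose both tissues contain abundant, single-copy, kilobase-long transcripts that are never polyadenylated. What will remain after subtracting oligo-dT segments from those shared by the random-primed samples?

Oligo-dT priming starts cDNA synthesis at poly(A) tails, whereas random primers copy RNA whether or not it has a tail. Polyadenylated transcripts therefore appear in both preparations, while tailless ones appear mainly in the random-primed one. The segmentation algorithm responds to probe intensity, so training it on annotated genes doesn't stop it from recognising other strongly expressed RNAs. At roughly 35-base spacing, a single-copy kilobase transcript covers nearly 30 probes, comfortably passing your length and repeat filters.

Oligo-dT can also prime at internal A-rich stretches, which could remove or shorten some segments. That requires a suitable run of adenines and enough product to be called, so it should trim the list without emptying it.

The subtraction will therefore leave your abundant non-polyadenylated transcripts, seen as strong, extended segments in the random-primed samples from both tissues with little or no oligo-dT signal. Ordinary mRNAs will largely drop out. Some other tailless RNAs, such as longer snoRNAs, may remain alongside them and can be recognised from the annotation.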